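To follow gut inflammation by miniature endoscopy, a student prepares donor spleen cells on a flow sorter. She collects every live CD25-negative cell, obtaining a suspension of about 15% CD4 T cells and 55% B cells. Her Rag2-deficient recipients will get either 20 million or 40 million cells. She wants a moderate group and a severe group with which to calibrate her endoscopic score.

Question 1: Will 40 million cells give the severe group?

Answer: Those mice may stay healthy. Multiplying by 0.15 gives 6 million CD4 cells, against 3 million at the lower, colitogenic dose.

Question 2: Why do identical proportions mislead?

Answer: Her gate retains B cells and CD25−Foxp3+ cells. Together with enough conventional CD4 cells, they rebuild regulation after transfer, so experience with purified CD4 cells does not carry over.

Question 3: What should she do?

Answer: She should use 20 million and examine mice early and late for a range of severity. The threshold is poorly mapped, so higher doses need a side-by-side pilot with day 28 histology.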